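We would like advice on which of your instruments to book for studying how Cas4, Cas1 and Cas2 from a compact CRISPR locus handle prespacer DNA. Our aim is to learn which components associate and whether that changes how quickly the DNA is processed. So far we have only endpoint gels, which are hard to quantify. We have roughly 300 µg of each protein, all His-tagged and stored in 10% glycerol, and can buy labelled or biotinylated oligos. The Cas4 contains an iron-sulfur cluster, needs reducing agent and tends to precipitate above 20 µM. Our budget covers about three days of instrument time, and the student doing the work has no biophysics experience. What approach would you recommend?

I'd book one day of mass photometry to see what associates, then two on a fluorescence plate reader to measure processing. Both are easy to learn and need little protein.

- For mass photometry, measure each protein, the pairs and all three, with and without prespacer, at 10 to 50 nM. Dilute into filtered buffer with fresh reducing agent, replacing magnesium with calcium to suppress cleavage. Proteins below about 30 to 40 kDa won't show reliably alone, so look for mass shifts.
- For kinetics, use about 50 nM prespacer with a fluorophore and quencher that cleavage separates. Start with 200 nM protein and read every 30 seconds for an hour. Compare initial rates for Cas4 alone, with each partner and with both, including no-Cas4 controls. Test both premixing and giving Cas4 the DNA first, since Cas1 activates Cas4 in some type I systems but can block it with separately purified type V-A proteins.

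Weak complexes can fall apart at mass photometry concentrations. If you see none, use half a day for biolayer interferometry with biotinylated DNA on streptavidin sensors, or try mild crosslinking. Fluorescence anisotropy is a good alternative for DNA affinities on the same reader. I'd skip ITC and SEC-MALS, which would use too much of your stock.

Before booking, confirm on a gel time course that the labelled substrate is cut normally, raising Cas4 to about 5 µM in small volumes if cleavage is weak. Bring single-use aliquots, keep Cas4 below 10 µM and spin it just before use.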